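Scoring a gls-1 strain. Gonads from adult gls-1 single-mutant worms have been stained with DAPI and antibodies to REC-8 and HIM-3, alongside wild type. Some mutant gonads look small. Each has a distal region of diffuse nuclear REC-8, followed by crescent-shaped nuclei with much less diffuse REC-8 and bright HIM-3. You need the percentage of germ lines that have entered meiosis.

Most people would first count the HIM-3-positive germ lines, and here that is correct. The count misleads when loss of RNA regulators removes HIM-3 signal from cells that still enter meiosis, as happens in gld-1 gls-1 double mutants. Those require phospho-SUN-1 staining together with REC-8 and nuclear shape. Your mutant has bright HIM-3 just where nucleoplasmic REC-8 declines and crescents form, so all three readouts agree. Divide the positive germ lines by the total scored, multiply by 100, and name the markers used. No additional stain is needed.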